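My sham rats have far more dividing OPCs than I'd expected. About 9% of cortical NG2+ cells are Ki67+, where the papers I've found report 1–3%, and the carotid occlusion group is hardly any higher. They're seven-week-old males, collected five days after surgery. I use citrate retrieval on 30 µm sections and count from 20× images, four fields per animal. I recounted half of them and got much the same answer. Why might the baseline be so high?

My best bet is that some Ki67+ nuclei are being wrongly assigned to OPCs, on top of a baseline that is higher in young rats. Recounting the same images would reproduce that error. I'd consider these in order:

1. Cells overlap in the image. At 20× through 30 µm, NG2 processes can make another cell's nucleus look double labeled. Use 40× or 63× confocal stacks at 0.5 to 1 µm steps, requiring NG2 around the cell body and Sox10 or Olig2 in the nucleus.

2. Your rats are still adolescent. OPCs divide more at seven weeks than in mature adults, so some excess may be real. Check the papers' ages, species and markers, since a short BrdU pulse labels fewer cells than Ki67.

3. Other NG2+ cells are being counted. Pericytes express NG2, as can activated microglia and macrophages. Dividing microglia often stay branched, so shape won't rule them out, though they are more likely to inflate your occlusion counts than your shams. Sox10 excludes all of these, and PDGFRβ or Iba1 will identify them.

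4. You're missing faint OPCs. Heat retrieval can weaken NG2 staining, shrinking the denominator. Compare NG2+ density with and without retrieval, check staining through the section's depth, and use gentler heating or PDGFRα if needed.

5. The sham surgery had an effect. This is less likely with neck dissection alone, but skull drilling or thinning for a flow probe can provoke local division. If you did either, sample well away from that site.

The quickest check is to stain spare sections from three or four shams for NG2, Sox10, Ki67 and DAPI, and count confocal stacks. If the figure falls, rescore both groups that way, blinded. If it stays near 9%, add age-matched unoperated rats to separate age from surgery.

Don't write off an occlusion effect yet. Four fields may contain only a handful of dividing OPCs, so aim for 300 to 500 NG2+/Sox10+ OPCs per animal across at least three matched sections. Include the corpus callosum, where hypoperfusion effects are often clearer than in cortex.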